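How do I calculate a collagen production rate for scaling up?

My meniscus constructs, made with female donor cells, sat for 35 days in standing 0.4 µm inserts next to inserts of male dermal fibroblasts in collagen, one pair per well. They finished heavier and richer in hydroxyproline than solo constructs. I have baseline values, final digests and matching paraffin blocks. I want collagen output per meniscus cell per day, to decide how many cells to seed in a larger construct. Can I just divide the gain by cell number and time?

A digest pools everything in and on a construct, whoever made it. During a long stay in one well, fibroblasts from a collagen gel can reach the other insert, sometimes within three weeks, and deposit cells and matrix there. Both your collagen gain and a DNA-based cell count could therefore include dermal material. Nobody has measured this bias, and labs' findings disagree, so look at your own blocks before calculating.

Probe sections for the Y chromosome, paying particular attention to the surface. Include the dermal gel and solo constructs as positive and negative controls. Ordinary collagen staining cannot settle ownership.

For wells without detected male cells, estimate the net rate as (final collagen − starting collagen) / (average cell number × 35 days). Report how many wells were affected and how including them changes the estimate. Avoid subtracting a share based on male cell counts, since the two populations may deposit collagen at different rates.

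If crossover is widespread, size the larger construct from your solo data, or repeat with hanging inserts and verify again.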